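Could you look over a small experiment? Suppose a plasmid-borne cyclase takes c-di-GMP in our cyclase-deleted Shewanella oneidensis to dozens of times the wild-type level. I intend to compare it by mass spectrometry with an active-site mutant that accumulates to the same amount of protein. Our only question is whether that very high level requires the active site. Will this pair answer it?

Yes. A dead cyclase can mislead when it stands in for the host's baseline. In cultured Shigella flexneri stripped of intact cyclases, expressing one makes c-di-GMP undetectable, while empty vector leaves it near wild type. Labs differ on this, so check both controls in your strain if you ever need that baseline.

Your level, however, is far above wild type, and you ask only whether it needs the active site. No empty-vector reading could change that answer. Grow the pair under matched conditions and use the equally expressed mutant as your control.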